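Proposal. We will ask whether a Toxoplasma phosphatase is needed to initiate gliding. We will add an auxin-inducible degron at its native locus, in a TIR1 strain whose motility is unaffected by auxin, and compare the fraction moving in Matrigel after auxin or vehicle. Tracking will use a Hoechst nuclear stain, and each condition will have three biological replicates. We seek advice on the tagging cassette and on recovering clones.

Review. Many readers will worry that auxin itself slows the parasites, but this strain is insensitive to it. My concern is that the control will also be an engineered molecule. Anything joined to a protein can disturb its contacts, and holding that addition constant doesn't cancel the disturbance. Dye-labelled peptides illustrate this: how well two kinds appear to mix in a fibre can depend on which carries which dye, probably because the dyes alter their interactions.

The tempting cassette here includes a fluorescent protein for easy sorting. If that weakens the phosphatase, and starting to glide demands high activity, vehicle-treated parasites will already move poorly. Auxin will have little left to take away, and the authors could wrongly report no role.

Fluorescent degrons can abolish this difference even when the protein disappears on cue and plaque assays respond. Size is the probable reason, and not every target suffers, but nothing here requires imaging the phosphatase. I recommend a linker, a minimal degron and HA. Recover clones with a separately expressed drug marker, genotype them, and immunoblot for HA, starting at three hours of auxin. Include the parent in the Matrigel runs. The tagging cost, one minus the ratio of vehicle-treated to parental gliding, should be near zero.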